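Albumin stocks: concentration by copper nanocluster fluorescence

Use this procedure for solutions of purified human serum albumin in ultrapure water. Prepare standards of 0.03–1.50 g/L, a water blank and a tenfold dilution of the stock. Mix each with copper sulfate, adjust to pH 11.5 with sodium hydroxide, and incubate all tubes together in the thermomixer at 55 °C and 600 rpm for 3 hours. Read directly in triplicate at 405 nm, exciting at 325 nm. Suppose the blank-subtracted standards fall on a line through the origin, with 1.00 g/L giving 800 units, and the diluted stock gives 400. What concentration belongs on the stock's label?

In warm alkaline solution, albumin binds copper ions, reduces them and stabilises the resulting fluorescent clusters. Within the linear range, the signal is proportional to the albumin present, and the standards establish that proportion for the conditions of the run. Mixing speed could affect how much fluorescence develops, but the standards and sample are shaken together at 600 rpm for the same time and at the same temperature. Any effect of that setting is already included in the calibration slope. Both also contain the same purified protein in water, so they should respond alike.

The slope is 800 units per g/L. The diluted stock therefore contains 400 ÷ 800 = 0.50 g/L, comfortably within the standard range of 0.03–1.50 g/L. Because the standards and diluted stock receive the same reagent additions, the only correction needed is for the initial tenfold dilution, which gives 0.50 × 10 = 5.0 g/L.

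Label the stock as 5.0 g/L human serum albumin, equivalent to 5.0 mg/mL or about 75 µM.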